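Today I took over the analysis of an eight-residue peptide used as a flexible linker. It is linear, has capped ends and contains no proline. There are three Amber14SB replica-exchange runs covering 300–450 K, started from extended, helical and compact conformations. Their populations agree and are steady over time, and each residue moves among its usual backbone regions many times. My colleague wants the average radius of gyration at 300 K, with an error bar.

Is there any reason to distrust the agreement? I would hesitate with a small head-to-tail ring, where closure can force adjacent ψ angles to move together and leave all the repeats stranded in one basin. This chain is open, so that constraint does not exist. Its torsions move freely, and very different starting shapes have reached the same ensemble. I can read the agreement as ordinary evidence of convergence and work with the runs I have.

I will remove the initial equilibration period, collect the 300 K frames, and calculate the mass-weighted radius of gyration for each frame. That gives me one mean per run. My estimate will be the average of those three means, and its standard error will be their sample standard deviation divided by √3. Since three values give only a rough error bar, I will compare it with block averages over intervals longer than the correlation time.

I will send the full distribution too, because a linker occupies many shapes, and state which force field and solvent produced it.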